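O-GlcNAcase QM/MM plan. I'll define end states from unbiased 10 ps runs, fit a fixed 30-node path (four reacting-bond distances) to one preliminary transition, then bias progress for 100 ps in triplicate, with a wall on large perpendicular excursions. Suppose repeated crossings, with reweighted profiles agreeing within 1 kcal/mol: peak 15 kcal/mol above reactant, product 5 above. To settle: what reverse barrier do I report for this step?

The path comes from one preliminary transition and is never updated, so it may not lie exactly along the lowest free energy route. That would matter if it held the system away from the true saddle, or lumped distinct states together at the same progress value.

Here, though, the nodes only define progress. The wall acts on large excursions, so the four distances can relax around the path, and that perpendicular sampling is included in the profile. Those distances describe the bonds being made and broken, and the end states come from unbiased runs. A substantial error would require a different channel beyond the wall, or an important slow motion that progress misses. Nothing here points to either. A badly chosen coordinate usually gives sticking, hysteresis or disagreement between runs, whereas these cross repeatedly and agree within 1 kcal/mol. That doesn't exclude every other mechanism, but it supports using this profile for the step as modelled.

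The reverse barrier is the height of the same peak measured from the product minimum: 15 − 5 = 10 kcal/mol. I'll take that difference within each replicate and quote the mean and spread. The roughly 1 kcal/mol agreement describes sampling precision at this QM/MM level.

**I'll report a reverse free energy barrier of about 10 kcal/mol**, alongside the forward barrier of 15 kcal/mol and the reaction free energy of +5 kcal/mol.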